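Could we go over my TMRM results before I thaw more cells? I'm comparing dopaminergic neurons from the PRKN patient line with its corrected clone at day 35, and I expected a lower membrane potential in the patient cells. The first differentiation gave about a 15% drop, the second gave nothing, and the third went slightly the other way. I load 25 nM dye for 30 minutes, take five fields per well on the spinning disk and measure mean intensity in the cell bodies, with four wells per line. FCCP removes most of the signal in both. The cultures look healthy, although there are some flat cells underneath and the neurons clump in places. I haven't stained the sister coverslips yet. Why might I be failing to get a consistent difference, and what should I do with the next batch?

My best bet is that variation between differentiations is swamping a small effect. Your flat cells and clumps suggest mixed cultures, so you may be measuring a different proportion of dopaminergic neurons each time. Before thawing, stain the sister coverslips for TH, FOXA2 and MAP2. If composition varies between lines or batches, image the next batch on gridded dishes, then fix, stain and analyse only TH-positive cells. Replating at lower density around day 25 should help with clumping.

There may also be little resting defect, since parkin-deficient neurons often compensate. If the cultures match, add a challenge, such as 24 hours in glucose-free medium with 10 mM galactose. Record a baseline, then add 1–2 µM oligomycin and finally FCCP. A fall after oligomycin suggests that reversed ATP synthase was maintaining the potential.

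Loading could add noise too, as 30 minutes may not reach equilibrium. Allow 45–60 minutes, keep TMRM in every solution and alternate lines while imaging. Measure within a mitochondrial mask and subtract the FCCP residual, because whole-soma intensity also reflects mitochondrial content.

Treat each differentiation as one paired replicate, and plan on at least three more. If potential still matches, measure phospho-Ser65 ubiquitin or MFN2 loss after depolarisation, which tests the parkin pathway more directly.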